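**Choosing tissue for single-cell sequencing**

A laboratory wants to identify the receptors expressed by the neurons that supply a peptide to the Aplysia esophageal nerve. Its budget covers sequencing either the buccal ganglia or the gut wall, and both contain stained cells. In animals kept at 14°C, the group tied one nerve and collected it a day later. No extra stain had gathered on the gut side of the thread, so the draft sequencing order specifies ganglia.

Repeat the ligation with a three-day survival before choosing the tissue. The accumulation expected from fast transport may never develop, so its absence does not exclude the gut. The useful sign is fading of axons separated from their cell bodies, which cannot be relied on during the first two days.

Judge both segments against the untied nerve. Sequence the gut wall if the ganglion side fades, and the ganglia if the gut side fades. Because this timing is known for only one peptide, test a later point if neither changes.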